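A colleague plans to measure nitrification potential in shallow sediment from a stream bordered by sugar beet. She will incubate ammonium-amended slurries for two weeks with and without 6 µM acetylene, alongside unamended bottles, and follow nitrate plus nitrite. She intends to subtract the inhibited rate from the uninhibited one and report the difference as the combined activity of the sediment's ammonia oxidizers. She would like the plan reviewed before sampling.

The subtraction is sound for this purpose. Shallow stream slurries do cause trouble when 1-octyne is used to separate archaeal from bacterial activity. The bacteria keep multiplying under the standard octyne dose, so labeling the remaining nitrate as archaeal exaggerates that group's role. Such an experiment needs bacterial amoA counts over time, with and without octyne, before the remainder can be assigned to anyone.

Her inhibitor, however, is acetylene, and her quantity is a combined rate. Acetylene blocks ammonia oxidation in both groups and stops nitrate production in these slurries. Nothing in her calculation depends on silencing one group while the other carries on, so gene counts would not change her answer.

The rest of the design also fits the question. Nitrate plus nitrite is the right basis for a rate, and the unamended bottles will show how much the added ammonium stimulates it. She should collect the sediment and run the plan as written.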